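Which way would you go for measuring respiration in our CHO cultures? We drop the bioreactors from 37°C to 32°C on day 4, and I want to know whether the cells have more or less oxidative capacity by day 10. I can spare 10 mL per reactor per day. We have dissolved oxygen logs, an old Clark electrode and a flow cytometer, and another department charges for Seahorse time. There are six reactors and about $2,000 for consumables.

I'd use the Clark electrode. It suits suspension cells, costs little per run and lets you measure capacity by uncoupling, whereas the oxygen logs only reflect what the cells are using.

1. Fit a new membrane and calibrate with air-saturated medium and dithionite at each assay temperature. Practice on spare cells first.
2. If possible, keep three reactors at 37°C and shift three. Otherwise, you can't separate cooling from culture age, although parallel shake flasks make a rough control.
3. Sample on day 4 before the shift, then on days 7 and 10. Stagger the reactors so each sample is fresh, allowing about 30 minutes per run.
4. Count viable cells and resuspend at about 2 million per mL in fresh, aerated medium with glucose, glutamine and pyruvate. Adjust the density to get a clear slope, and reaerate before oxygen falls below about 30% of air saturation.
5. Record basal respiration, add FCCP in 0.5 µM steps until the rate peaks, then add 1 µM antimycin A and subtract the residual rate. Measure leak in a separate aliquot with 1 to 2 µM oligomycin, since it can depress the maximum.
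6. Compare samples at the same assay temperature, because cooling itself lowers the rate. Use 37°C throughout, and also run both groups at 32°C on day 10 to see what is available under process conditions. Warming can hide a higher maximum in cool-adapted adipocytes, and although CHO cells may differ, check the 32°C comparison before calling capacity unchanged.
7. Report maximum per viable cell and per cell volume or protein, since CHO cells often enlarge late in culture. Treat each reactor as one replicate.

Rinse the chamber thoroughly with ethanol and then water between runs, as inhibitor carryover looks just like lost capacity. Reagents and membranes should come in well under $1,000.

Use the cytometer for viability and, optionally, MitoTracker Green as a rough guide to mitochondrial mass. The logs can give in-reactor uptake if you know kLa and gas composition. I'd pay for Seahorse only if the electrode won't hold a stable baseline or you need many conditions, attaching the cells with Cell-Tak.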